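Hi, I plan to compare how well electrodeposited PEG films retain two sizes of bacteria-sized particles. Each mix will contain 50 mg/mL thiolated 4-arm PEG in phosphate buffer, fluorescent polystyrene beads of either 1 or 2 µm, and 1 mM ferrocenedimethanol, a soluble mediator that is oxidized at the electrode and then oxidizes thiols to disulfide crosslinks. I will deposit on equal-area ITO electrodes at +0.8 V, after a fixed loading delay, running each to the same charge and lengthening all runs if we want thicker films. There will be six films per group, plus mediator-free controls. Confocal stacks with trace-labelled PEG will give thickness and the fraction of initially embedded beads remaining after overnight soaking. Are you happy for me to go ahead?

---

Your result will be the beads counted in a film after soaking divided by those counted in it beforehand, so I looked for ways that bead size could shift that fraction without changing retention.

The larger beads settle about four times faster. However, polystyrene is only slightly denser than buffer, and Stokes' law gives roughly 7 µm per minute for 2 µm beads in water, and less in your PEG solution. That could alter loading near the electrode, but your delay is fixed, the stacks show where the beads start, and you divide by the number actually embedded. The same denominator handles unequal recruitment of charged beads by the electrode.

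Next, equal charge need not mean equal gel, because some oxidized mediator could diffuse away or make disulfides outside the final network. Yet both groups share the same chemistry, potential and electrode area, so those losses should be similar. Beads at ordinary counting densities should barely obstruct a small soluble mediator, and you measure thickness directly anyway.

Would longer runs fail because the film seals the electrode? That happens with dense insulating coatings, but this gel is about 95 percent water. Ferrocenedimethanol should keep diffusing through it and carrying oxidizing equivalents outward. Growth may slow, so twice the time need not give twice the thickness, but your comparison does not depend on that proportionality.

Finally, swelling could lower the beads per unit volume without any escaping. Your stacks span the film's thickness and follow the fraction remaining, so spreading would not be counted as loss. The mediator-free controls show how many beads simply stick to ITO without mediated gel formation.

From general knowledge of PEG gels, I expect a mesh measured in nanometres to tens of nanometres, far smaller than either bead. Both sizes may well be retained almost completely, with losses mainly from the surface or defects. That would be a valid answer to your question.

Yes, I am happy with this and fairly confident that it measures what you intend. Go ahead as planned.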